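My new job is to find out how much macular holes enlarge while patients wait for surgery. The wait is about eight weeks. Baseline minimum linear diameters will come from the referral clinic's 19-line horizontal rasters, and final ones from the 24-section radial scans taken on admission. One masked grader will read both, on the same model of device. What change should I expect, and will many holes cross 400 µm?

I'll be subtracting two widths that were found differently, one along a preset axis and one by searching all around. For anything elongated, a search finds the long dimension, whereas a preset axis finds it only by luck. The difference will tend to be positive even if the object never changes, and averaging more objects won't remove it.

My preset axis comes at referral and my search at admission, so the artefact will look exactly like growth. Perfectly stable holes should appear to gain about 45 to 50 µm on average, and some will cross 400 µm on paper. I could end up blaming the waiting list for that.

A hole's minimum linear diameter is its waist in the widest meridian, and only about a quarter of the time is that meridian near horizontal. A referral reading within about 40 µm below the cutoff probably belongs above it already. Adding a constant won't rescue individual growth estimates, since the discrepancy has a standard deviation near 60 µm.

I'll ask for the same 19-line raster to be repeated on admission, and calculate change from raster to raster, labelled as horizontal growth. For future referrals, I'll request centred radial scans at both visits and measure the narrowest gap in the widest section each time.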